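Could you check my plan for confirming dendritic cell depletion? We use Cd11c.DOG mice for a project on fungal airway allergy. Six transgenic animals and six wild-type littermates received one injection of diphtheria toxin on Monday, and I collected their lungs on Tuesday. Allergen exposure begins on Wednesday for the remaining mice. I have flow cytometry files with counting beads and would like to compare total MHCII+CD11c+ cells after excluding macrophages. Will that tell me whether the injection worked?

Yes, that comparison suits these samples. Totals become unreliable when CD11c-directed depletion continues for days in an inflamed lung. There, CD64+ inflammatory dendritic cells (DCs) can accumulate enough to hide the loss of conventional DCs. You collected your lungs one day after a single injection and before any allergen, so there was no ongoing allergic inflammation to build up that population.

Go ahead as you intended.

1. Gate live, single CD45+ cells and exclude macrophages. Take particular care with alveolar macrophages, which are autofluorescent and rich in CD11c.
2. Apply the same MHCII+CD11c+ gate to both genotypes.
3. Use the beads and the fraction of tissue stained to convert events into cells per lung.
4. Calculate depletion as 1 − (mean transgenic count / mean wild-type count), and plot every mouse.

A clear fall supports successful depletion. If the total has not moved, check the genotypes, the toxin stock and the injections. Your conclusion will describe the lung before allergen exposure begins, which is what you sampled.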